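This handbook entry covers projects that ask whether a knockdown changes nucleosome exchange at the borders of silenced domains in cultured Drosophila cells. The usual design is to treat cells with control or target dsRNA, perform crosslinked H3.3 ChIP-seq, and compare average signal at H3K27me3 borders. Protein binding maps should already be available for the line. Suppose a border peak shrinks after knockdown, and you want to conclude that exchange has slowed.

1. Record the result as reduced H3.3 enrichment. The amount of H3.3 is set by deposition and removal together, so a smaller peak could come from less of the first or more of the second.

2. Include metabolic labeling of new histones, such as CATCH-IT, in the same cell line under both treatments. This is the step on which an exchange conclusion rests. In S2 cells, average low-salt H3.3 peaks at dCTCF-bound borders and several other border classes at the very position where labeling dips. Reading H3.3 as exchange there gives the opposite answer from labeling. Whether crosslinked ChIP or other cell lines show this mismatch isn't established, which is why step 6 checks your own data.

3. Measure nucleosome density under both treatments, and display it beside labeling. The S2 dip occurs where nucleosomes are depleted, and depletion could lower the signal. A fall in labeling at such a position therefore does not establish that each nucleosome is replaced more slowly.

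4. Divide the borders into classes according to the proteins bound within 1 kb. At GAGA factor sites in S2 cells, low-salt H3.3 and labeling rise together, so mixing those sites with dCTCF borders can hide opposite behaviors.

5. Align each class with the active side facing the same way, and plot average H3.3, labeling and density through the border and both flanks. The S2 peak and dip lie just on the active side, and the flanks supply the baseline needed to see them.

6. Compare the H3.3 and labeling curves for each class, starting with the control cells. If H3.3 rises above its flanks and labeling does not, do not use H3.3 to infer exchange for that class.

7. Report the knockdown's effect on each of the three signals separately. If only ChIP data are available, submit the finding as a change in H3.3 enrichment and schedule labeling before writing about exchange.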